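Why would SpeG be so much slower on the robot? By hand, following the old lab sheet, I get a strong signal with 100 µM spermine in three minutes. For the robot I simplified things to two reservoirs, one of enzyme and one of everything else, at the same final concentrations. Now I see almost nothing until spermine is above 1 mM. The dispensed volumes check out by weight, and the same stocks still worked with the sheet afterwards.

Most likely you changed the order of addition. Check whether the old sheet dilutes SpeG with spermine or lets them sit together before acetyl-CoA goes in. SpeG has allosteric polyamine sites, and binding affects its conformation and assembly, so that early contact may be an activation step. On the robot it meets both substrates together, and unprimed SpeG can be far slower, with a sigmoidal curve that needs millimolar spermine.

These are the causes I'd consider, in order:

1. You lost the spermine preincubation. Keep spermine in every enzyme dilution, for example 0.4 mM in a 40-fold working stock, and count the 10 µM this adds to the reaction. Have the robot combine enzyme and spermine at each test concentration, wait as long as the sheet does (if it doesn't say, try five minutes and lengthen until rates stop changing), then start with acetyl-CoA. At a fixed spermine concentration you can keep two reservoirs by moving spermine in with the enzyme. Match its concentration during that wait as well as in the final reaction.
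2. The enzyme is fading in the reservoir. Dilute protein can stick to plastic or dissociate. Dilute it just before dispensing, use a low-binding reservoir, and try 0.01% Tween 20.
3. Your "everything else" includes a reagent that used to go in last. If that is DTNB, it can modify accessible cysteines during the reaction, so go back to adding it after the quench.

You can separate these by hand at 100 µM spermine. Run the sheet exactly, the robot recipe freshly mixed, the robot recipe with enzyme diluted and preincubated with spermine, and the sheet using enzyme that has sat in the reservoir. If the fresh robot recipe fails and preincubation rescues it, you have your answer. If reservoir enzyme fails with the sheet, suspect the second cause or dilution without spermine. If preincubation doesn't help, leave DTNB until the end.

Should all four work, look at the robot's mixing and deck temperature, since weighing checks neither. Add several mixing strokes after the final addition and, failing that, copy the sheet step for step. Once it works, write the dilution buffer, order and wait into the protocol, because all three can shift your apparent spermine affinity.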